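Filtration is supposed to rid a stock of contaminants. But filter concentrated baculovirus, a laboratory vehicle for genes and proteins, and it can deliver genes almost normally while delivering far less protein, probably because its loose envelope shears. A routine step spares the robust component, and testing that component conceals the damage.

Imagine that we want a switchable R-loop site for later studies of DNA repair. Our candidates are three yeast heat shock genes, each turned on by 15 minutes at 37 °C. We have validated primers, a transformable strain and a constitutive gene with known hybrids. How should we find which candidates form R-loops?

Any assay that begins with purification selects for whatever holds together, and our targets may be less durable than our reference. Think of DNA extraction as the filter, the constitutive hybrid as the delivered gene, and induced hybrids as the cargo. We could discard a perfectly good candidate.

The customary assay, S9.6 immunoprecipitation of purified DNA, can miss heat-induced hybrids despite a positive reference, probably because they fall apart. That isn't established for every gene, but it is reason to choose crosslinked RNase H1 immunoprecipitation. Express the FLAG-tagged enzyme, fix the still-warm culture for 10 minutes in 1% formaldehyde, then lyse, sonicate and pull down the tag. Shortlist genes whose signal surpasses unshifted, intergenic and heat-shocked empty-vector controls.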